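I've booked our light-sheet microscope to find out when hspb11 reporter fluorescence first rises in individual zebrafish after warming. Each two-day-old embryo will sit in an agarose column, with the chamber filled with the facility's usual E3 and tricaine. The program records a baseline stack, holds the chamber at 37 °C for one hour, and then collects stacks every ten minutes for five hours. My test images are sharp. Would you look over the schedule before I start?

Fluorescence from this reporter after mild heating appears to reflect how hard the muscles have been working. Tricaine prevents that work, and its presence during the warm hour alone is enough to abolish induction. Your schedule would probably produce a flat trace, however good the optics.

Do the heating off the microscope, in small wells of anesthetic-free medium where the embryos can move, and check that they become more active. Replace the continuous movie with staggered batches, anesthetizing and mounting each just before its stack. Sample hourly, including four and five hours after heating, when the rise should be clear. You give up individual trajectories, but you can still estimate the onset.

At each time, image heated and unheated siblings in the same orientation and divide the heated trunk mean by the unheated one. For the last time point, add a heated and an unheated group that spend the treatment hour in tricaine, with 20–30 embryos in each. Their ratio should sit close to one. That check is worthwhile because the heat evidence covers just one line, anesthetic and regimen.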